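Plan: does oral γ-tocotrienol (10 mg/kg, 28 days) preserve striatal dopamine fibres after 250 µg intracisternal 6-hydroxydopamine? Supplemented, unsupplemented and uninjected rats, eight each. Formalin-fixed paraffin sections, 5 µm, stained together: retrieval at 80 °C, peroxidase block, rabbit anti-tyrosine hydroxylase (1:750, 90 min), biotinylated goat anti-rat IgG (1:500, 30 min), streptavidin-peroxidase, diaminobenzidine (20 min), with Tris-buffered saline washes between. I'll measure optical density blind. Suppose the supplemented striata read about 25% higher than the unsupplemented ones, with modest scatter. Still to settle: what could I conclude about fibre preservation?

Before interpreting the 25%, follow what puts the brown product on your sections. Your primary antibody is rabbit IgG, but the biotinylated secondary is directed against rat IgG. Streptavidin-peroxidase will collect where that secondary binds, so the link to tyrosine hydroxylase is missing. Some anti-rat preparations cross-react with rabbit IgG, but this is usually weak, and minimal if they are cross-adsorbed. It would have to dominate the signal for your measurement to work, and you cannot assume that.

Meanwhile, the secondary has its intended target in the tissue: the rats' own IgG, in residual blood and wherever the blood-brain barrier has leaked. Endogenous biotin and nonspecific binding may add colour over a long, 20-minute development. With little specific staining, these sources could account for the whole reading. They can also differ consistently between groups through perfusion quality, injury or treatment, so modest scatter does not establish specificity. A 25% difference on a faint background may be very small in absolute terms.

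As written, you could conclude nothing about fibre preservation. I would expect faint or diffuse staining even in the uninjected rats, without the usual dense striatal signal standing out against cortex and corpus callosum. Check the vial and staining record in case “anti-rat” is just a transcription error. Otherwise, stain spare sections with biotinylated goat anti-rabbit IgG, include a no-primary control, and subtract background from the corpus callosum. Confirm that uninjected striata stain strongly without saturating and that the lesion lowers the signal. If the 25% advantage survives, it would support preservation of tyrosine hydroxylase-positive innervation, with fibre counts or dopamine transporter staining helping to distinguish more fibres from more enzyme per fibre.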